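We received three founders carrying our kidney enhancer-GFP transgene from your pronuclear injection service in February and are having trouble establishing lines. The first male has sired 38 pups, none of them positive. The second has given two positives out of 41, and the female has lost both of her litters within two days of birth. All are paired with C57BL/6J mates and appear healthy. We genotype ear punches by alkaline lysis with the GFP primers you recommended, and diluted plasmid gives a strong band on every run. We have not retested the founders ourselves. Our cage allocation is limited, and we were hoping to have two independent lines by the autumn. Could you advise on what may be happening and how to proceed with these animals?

Most likely both males are germline mosaics, which is common after pronuclear injection. The second can still give you a line, as his positive pups should transmit to about half their offspring. The first may instead have been mistyped, and your PCR could be missing carriers, because plasmid amplifies much more easily than crude lysate.

We suggest this order:

1. Retest fresh punches from all three founders and both positive pups, plus some stored negative lysates, including an endogenous control amplicon. If that control fails, dilute the lysates 1:10 or purify the DNA. Check sensitivity with plasmid spiked into wild-type lysate at one copy per genome.
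2. Breed both confirmed pups at six to eight weeks, and check kidney GFP in their offspring.
3. Retire the first male if his pups remain negative, since his transmission is then probably below 8%.
4. If the female is positive, prioritise her as your second line. Early litter loss usually reflects poor mothering, so provide nesting material, minimise disturbance and have a foster mother, ideally CD-1, due just before her. Genotype any dead pups and look for milk spots, whose absence points to a nursing problem.

If she has no surviving carriers after two more litters, ask us about IVF or further injections. A new round takes roughly four to five months to yield F1 carriers, so consider booking now.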